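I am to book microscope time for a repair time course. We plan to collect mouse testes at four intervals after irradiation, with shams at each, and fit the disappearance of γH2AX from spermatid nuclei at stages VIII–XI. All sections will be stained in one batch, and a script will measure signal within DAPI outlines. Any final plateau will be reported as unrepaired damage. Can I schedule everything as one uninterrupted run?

Staining variation would normally be my first concern, but a single batch takes care of that.

The schedule does assume that everything inside an outline belongs to the process being timed. A steady signal from an adjoining object puts a floor under a decay curve, and matters most when the real signal has faded. The acrosome adjoins these nuclei, so label there could pass for breaks that never heal. Subtracting shams would help only if staging and acrosome shape matched.

I therefore need a pilot before the batch is stained. Anti-γH2AX may cross-react with the developing acrosome. It remains unconfirmed, with labs divided over signal in round spermatids, and I wouldn't detect it by omitting the primary or checking sex bodies.

The first booking will be for normal testis co-stained with peanut agglutinin at about 5 µg/mL, imaged at about 0.3 µm spacing through every stage we need. Stages without overlap can keep whole DAPI masks. For any with overlap, I'll include the lectin in the main batch and allow time to subtract a blur-dilated acrosome mask and fit the curves both ways. Since steps 9–12 normally carry γH2AX, each interval also needs step-matched shams. I'll book the main run once the pilot is read.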